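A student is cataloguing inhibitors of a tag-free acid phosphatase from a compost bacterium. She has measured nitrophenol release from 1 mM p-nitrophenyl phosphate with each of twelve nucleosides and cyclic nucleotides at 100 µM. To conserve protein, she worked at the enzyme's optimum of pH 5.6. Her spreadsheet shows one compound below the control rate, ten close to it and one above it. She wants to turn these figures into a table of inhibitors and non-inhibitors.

The rate above the control is the telling entry. For simple competition, v = Vmax·S/[Km(1 + I/Ki) + S], where S and I are substrate and inhibitor concentrations. Dividing by the control rate gives

R = 1/[1 + I/(Ki(1 + S/Km))].

This cannot exceed one, so reproducible stimulation suggests some other interaction. Moreover, Ki and Km can both vary with pH, so the ten ratios near one establish nothing about other conditions. Vmax has cancelled, so high activity gives no assurance of strong inhibition.

She therefore needs a second R for every compound, measured at pH 8, where even a stimulator may inhibit. She should use Tris with matching salts and enough time or enzyme for a measurable linear rate. After stopping samples in NaOH and reading at 405 nm, she subtracts blanks and divides by the pH 8 control.

A compound counts as a hit if either ratio is reproducibly below one beyond control scatter. Reversal is sparsely documented and unexplained, so she should check it with a dose series across pH and a second buffer.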